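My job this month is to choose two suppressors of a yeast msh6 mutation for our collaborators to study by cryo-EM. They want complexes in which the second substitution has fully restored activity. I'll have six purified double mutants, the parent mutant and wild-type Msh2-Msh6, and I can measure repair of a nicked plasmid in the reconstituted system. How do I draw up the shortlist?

The shortlist depends on what I accept as restored. Full repair at 100 mM KCl isn't sufficient: Msh2-Msh6-S1036P manages that, yet is impaired in repair and Mlh1-Pms1 activation at 140 mM, where wild type copes. I know of no second example, but can't assume my candidates are exempt. I'll compare all eight proteins in repair and direct nicking at both concentrations, matching total KCl with stock carryover included. I'll send only candidates that correct the parent's defect and equal wild type throughout, described as restored at those two concentrations.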